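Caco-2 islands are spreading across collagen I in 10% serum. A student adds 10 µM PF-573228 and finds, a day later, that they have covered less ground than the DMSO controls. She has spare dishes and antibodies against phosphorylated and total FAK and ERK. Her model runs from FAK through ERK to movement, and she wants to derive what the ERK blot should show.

The serum matters, because it feeds ERK independently of FAK. Phospho-ERK reflects phosphorylation minus dephosphorylation, so losing one input could lower it or barely matter. Losing a restraint too could raise it. That explanation is untested, but in Caco-2 expect a rise within an hour, persisting at 24 hours, while FAK-pY397 and migration fall. Other cells show decreases or no change.

The sign must therefore be measured. At 1 and 24 hours, calculate (phospho/total ERK with drug) ÷ (phospho/total ERK with time-matched DMSO). Test two-sided, and confirm inhibition through pY397.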